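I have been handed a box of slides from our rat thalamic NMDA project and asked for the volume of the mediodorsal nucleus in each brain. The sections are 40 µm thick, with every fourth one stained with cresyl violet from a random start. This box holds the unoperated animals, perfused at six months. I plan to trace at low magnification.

Do I need another stain? After NMDA, glia mask neuronal loss, so low-power cresyl violet outlines catch about half the lesion, and less with time. NeuN is better there, while one-hour T2 brightness at 7 T identifies successful infusions but exaggerates size around fivefold. Experience varies between labs, so I would check that locally.

These rats had no surgery, however, so there is no lesion border for glia to hide. Cresyl violet will do. I will trace the nucleus as planned and multiply summed area by 0.16 mm.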